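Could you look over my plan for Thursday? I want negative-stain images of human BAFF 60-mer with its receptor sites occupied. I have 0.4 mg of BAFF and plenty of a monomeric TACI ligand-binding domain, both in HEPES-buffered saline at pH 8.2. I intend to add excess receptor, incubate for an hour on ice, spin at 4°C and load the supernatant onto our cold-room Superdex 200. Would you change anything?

Go ahead as planned. The cold routine causes trouble when BAFF 60-mer meets a bivalent Fc fusion such as atacicept. That complex precipitates on ice, so you would keep the pellet, redissolve it at room temperature and run the column there too. Your receptor is monomeric, however, with no Fc and no second arm to bridge particles, so there is no reason to reorganize the purification. Incubate on ice, spin cold and load the supernatant. Collect the early peak, confirm both proteins by SDS-PAGE and make your grids.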